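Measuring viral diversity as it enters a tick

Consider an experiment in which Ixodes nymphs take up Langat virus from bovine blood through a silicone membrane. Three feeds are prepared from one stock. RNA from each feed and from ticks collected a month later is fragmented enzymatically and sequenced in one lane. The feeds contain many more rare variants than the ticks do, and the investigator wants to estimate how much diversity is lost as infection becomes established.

The baseline RNA came out of blood. Blood may oxidize guanine, which then pairs with adenine during copying, producing rare, false G>U calls that enzymatic fragmentation cannot prevent. An affected batch can look several times too diverse, exaggerating the loss.

Before accepting this baseline, compare all twelve substitution types across feeds and ticks, in genome orientation. Calculate each X>Y rate as Y bases at consensus X sites divided by total depth there. If scattered G>U is enriched only in feeds, prefer an unaffected feed or the stock. Evidence is limited to one virus in mosquito experiments, so let these spectra decide.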